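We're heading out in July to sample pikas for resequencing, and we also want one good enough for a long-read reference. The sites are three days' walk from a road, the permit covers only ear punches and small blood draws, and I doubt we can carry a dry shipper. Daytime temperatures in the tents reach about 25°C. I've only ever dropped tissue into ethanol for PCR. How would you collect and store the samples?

I'd put ear punches in ethanol for resequencing and make blood your main hope for the reference.

- Put each punch in at least ten volumes of 95 to 100% ethanol, changing it after a day.
- Bleed two or three reference candidates last, into EDTA. Mammalian blood yields little DNA, so take the permitted volume. Keep half cool and unfrozen for extraction within about four days, and mix half gently into DNA/RNA Shield.
- Store backup punches from those animals in DESS or Shield.
- Keep tubes shaded outside the tents, with blood in a vacuum flask, padded away from any snow you add.

Before July, have your sequencing facility test fragment lengths from rabbit blood stored this way. If yields are low, plan on low-input PacBio HiFi.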